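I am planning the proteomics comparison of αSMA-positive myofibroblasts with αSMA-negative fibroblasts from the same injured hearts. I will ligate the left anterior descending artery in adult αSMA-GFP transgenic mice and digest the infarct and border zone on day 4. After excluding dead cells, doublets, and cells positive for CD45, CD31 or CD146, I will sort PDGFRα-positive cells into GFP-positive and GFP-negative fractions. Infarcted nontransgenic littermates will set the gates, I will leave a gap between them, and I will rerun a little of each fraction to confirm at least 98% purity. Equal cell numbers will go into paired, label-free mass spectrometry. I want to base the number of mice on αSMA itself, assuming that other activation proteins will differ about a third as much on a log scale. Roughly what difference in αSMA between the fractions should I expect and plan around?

Your gates and reanalysis should give a clean separation by GFP. With 2% cross-contamination, a true tenfold difference would still read as about eightfold, so sorting error is a small concern. Excluding CD146 also removes most smooth muscle cells and pericytes, which would otherwise bring in abundant αSMA of their own.

But how closely does GFP follow the protein you will measure? It reports the activity of a transgenic promoter, and it accumulates and decays on its own schedule. Lingering GFP in cells that have switched off should matter little on day 4, when activation is near its height. The negative fraction is the greater worry. Those cells come from the same wound, and they may include fibroblasts that already make αSMA but have too little mature GFP to detect, or that express the transgene poorly. Rerunning them would confirm only that they are dim. Actin also turns over slowly, so a large difference in recent transcription can produce a much smaller difference in accumulated protein.

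The measurement can narrow the gap further. αSMA shares most of its tryptic peptides with other actins, including the cytoplasmic forms abundant in both fractions and the cardiac form in myocyte debris. If shared peptides are assigned to αSMA, that common background pulls the ratio towards one.

These effects matter because your other targets scale from this number. Tenfold in αSMA implies about 2.2-fold in them, whereas twofold implies only 1.26-fold. With an illustrative standard deviation of 0.3 for paired log2 differences, detecting the smaller change with 80% power takes about nine mice at a threshold of 0.05, and about twenty at 0.001, which is more realistic across a proteome.

I would plan around a twofold difference in αSMA. That is a cautious judgement, and anything from 1.5-fold to fourfold would not surprise me. Quantify it from isoform-specific peptides, and use the first three or four hearts to estimate the real difference and variance before fixing the final number.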